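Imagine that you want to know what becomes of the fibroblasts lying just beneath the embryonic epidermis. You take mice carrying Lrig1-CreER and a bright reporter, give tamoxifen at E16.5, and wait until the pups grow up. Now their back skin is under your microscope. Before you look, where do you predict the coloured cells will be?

Most people say the upper dermis, but the answer depends on labelling efficiency. Induce sparsely and you see mainly arrector pili and dermal papilla. Induce efficiently and, alongside papillary cells, you get plenty of dermal sheath, reticular fibroblasts and occasional Sca1+ cells in the fat. We don't know why, and the amounts are poorly established. So run a pilot and count what fraction of PDGFRα+ cells is labelled in each compartment. Before claiming that a treatment drove cells downward, compare with identically induced vehicle controls, because deep label can be there already.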